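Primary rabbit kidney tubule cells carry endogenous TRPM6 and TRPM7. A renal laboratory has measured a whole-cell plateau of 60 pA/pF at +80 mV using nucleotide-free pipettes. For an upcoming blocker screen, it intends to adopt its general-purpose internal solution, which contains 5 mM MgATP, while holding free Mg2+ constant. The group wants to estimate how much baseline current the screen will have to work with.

Once the pipette dialyses the cell, its MgATP inhibits the channels. Model the ratio of inhibited to available channels as ([MgATP]/IC50)^h. Only available channels conduct, so the nucleotide-free current I0 becomes I = I0 / (1 + ([MgATP]/IC50)^h).

The insensitivity reported after overexpression would make IC50 effectively infinite, leaving I0 intact. Native TRPM6, however, merely doubles IC50, from about 1.5 to 3.2 mM. With h = 1.8, 5 mM gives 60/3.2, or roughly 19 pA/pF. Plan for about 30% remaining.

These constants describe mouse trophoblast stem cells, so check the rabbit ratio by interleaving both solutions.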